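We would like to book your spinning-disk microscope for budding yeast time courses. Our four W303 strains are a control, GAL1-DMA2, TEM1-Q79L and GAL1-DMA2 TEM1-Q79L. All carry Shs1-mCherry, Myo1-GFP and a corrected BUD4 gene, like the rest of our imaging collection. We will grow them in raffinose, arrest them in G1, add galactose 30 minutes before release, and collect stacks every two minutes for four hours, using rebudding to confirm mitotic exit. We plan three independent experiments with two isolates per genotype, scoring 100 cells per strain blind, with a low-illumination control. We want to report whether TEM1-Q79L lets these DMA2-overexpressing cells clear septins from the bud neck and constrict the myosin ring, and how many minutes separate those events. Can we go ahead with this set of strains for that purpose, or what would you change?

The comparison that carries your claim is GAL1-DMA2 against GAL1-DMA2 TEM1-Q79L, so I am looking for anything other than Tem1 that could make one clear its septins sooner. BUD4 would be my first worry in W303, because the usual defective allele destabilizes septin rings at division and could make clearance look easy. You have corrected it in all four strains, so it cannot explain a rescue. It does mean I expect normal cells to split the collar into two persistent rings, so clearance will appear as septins leaving the site of the myosin ring, with fluorescence remaining on either side.

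The tags could mildly affect the neck, but they too are shared, and your control will show whether division proceeds normally with them. Every strain gets the same raffinose, arrest and galactose, and growth in raffinose limits selection for suppressors of DMA2 overexpression. A stray mutation or an unusual expression level in one isolate should show up as disagreement with the second.

I would think harder about cell cycle progress. Tem1 drives mitotic exit, so the double mutant might seem to repair cytokinesis simply because it leaves mitosis while the GAL1-DMA2 cells remain stuck. Rebudding answers that, since a cell that buds again with its old collar and unconstricted ring has exited and still failed to divide. TEM1-Q79L alone shows whether the allele shifts timing by itself. Stalled cells might also be more sensitive to light, which your low-illumination control addresses.

That leaves the timing. Both events are read in the same cell, so variation in release does not enter the interval. I expect a gap of a few minutes, which two-minute frames will resolve coarsely in any one cell but adequately across your sample, with some events falling in the same frame. Four hours should cover the first division and rebudding, even in these sugars.

I cannot predict whether TEM1-Q79L will rescue, but I am confident that these strains can tell you. Go ahead with the set and the schedule as they stand.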